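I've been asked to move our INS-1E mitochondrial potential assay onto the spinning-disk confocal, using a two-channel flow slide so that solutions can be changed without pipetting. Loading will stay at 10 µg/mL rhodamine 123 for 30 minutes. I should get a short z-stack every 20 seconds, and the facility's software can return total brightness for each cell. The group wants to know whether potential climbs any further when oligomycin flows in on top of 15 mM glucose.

The per-cell total is the part I have to change. It only reports cytosolic dye if quenching keeps the light from mitochondria fixed. With these cells in high glucose, oligomycin makes that light fade, and the total would look like extra polarization. The fading happens in the cells, so a confocal will record it too.

What the instrument does offer is a clear view inside the nucleus, where dye follows the cytosolic level. I'll use a high-NA oil objective and center the stacks on the nuclei, with sampling fine enough to distinguish nearby mitochondria. I mustn't collapse the stacks in z, because that would put mitochondria from above and below into my measurement.

One flow channel gets baseline buffer, 15 mM glucose, glucose with 2 µg/mL oligomycin, and lastly 1 µM FCCP. The other gets identical switches with vehicle for the oligomycin, which also accounts for dye washing away under flow.

For analysis, I'll high-pass filter a copy of the images to follow the mitochondria on their own and see the fading directly. At each cell's mid-nuclear plane, I'll take the maximum of those images across time and draw a patch that no mitochondrion ever touches. Then I'll transfer the patch to the unfiltered data and measure it with background subtracted.

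The patches have to darken when glucose arrives and brighten under FCCP. If they don't, I'll set the assay up with calibrated, nonquenching TMRM instead.

If they pass, I'll lay the two flow channels side by side. Should both patches and totals sink further under oligomycin than under vehicle, I'll report support for hyperpolarization, leaving its size to a calibrated measurement. Should the totals sink while the patches hold level, I'll tell the group that the mitochondria dimmed with no evidence of a further rise in potential.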